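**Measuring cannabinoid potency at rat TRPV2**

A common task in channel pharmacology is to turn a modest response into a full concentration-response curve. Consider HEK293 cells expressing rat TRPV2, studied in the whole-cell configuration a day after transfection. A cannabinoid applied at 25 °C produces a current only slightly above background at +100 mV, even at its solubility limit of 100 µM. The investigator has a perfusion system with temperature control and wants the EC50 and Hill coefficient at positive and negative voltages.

Heat the cell once to about 60 °C without agonist, and then perform the entire titration at 42 °C. The first treatment sensitizes the channels, and the sustained warmth lets their responses finish. Warmth alone leaves the currents small. Sensitization alone can leave them climbing for minutes at 25 °C, so that brief applications underestimate them. Exposure to 2-APB should not be assumed to replace the heat.

Use calcium-free solutions containing 5 mM EGTA outside and 10 mM inside, and change coverslips after every cell. Deliver the heat at 5 °C/s while holding at −70 mV, looking for abrupt inward current near 55 °C. Once at 42 °C, hold at 0 mV and sweep from −100 to +100 mV at 0.4 V/s every second. Establish a baseline, then allow 10, 30, 60 and 100 µM each to reach a plateau.

At each voltage extreme, fit the baseline-corrected current to I = Imax/[1 + (EC50/c)^h], where c denotes concentration and h the Hill coefficient. The EC50 applies to primed channels at 42 °C and is unresolved unless the curve levels off. Experience with this procedure is narrow, so inspect every time course alongside equally heated vehicle and untransfected controls.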